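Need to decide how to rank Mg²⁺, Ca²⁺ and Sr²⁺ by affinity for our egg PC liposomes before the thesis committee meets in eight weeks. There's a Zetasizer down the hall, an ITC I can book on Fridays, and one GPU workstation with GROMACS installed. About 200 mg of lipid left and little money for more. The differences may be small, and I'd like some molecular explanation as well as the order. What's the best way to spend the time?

Make the Zetasizer your main tool, with ITC as a cross-check and simulation for interpretation. Force field errors can exceed the differences between these ions, so let experiment set the order.

- In weeks 1 and 2, extrude 100 nm liposomes in 10 mM HEPES and 10 mM NaCl at pH 7.4, avoiding phosphate and chelators. Pilot with calcium at about 0.5 mg/mL lipid.
- In weeks 3 to 5, measure each chloride from 1 to 50 mM on three independent preparations, randomizing the order. Budget 60 mg. Fit a Gouy-Chapman-Stern model to separate binding from screening.
- Try one Friday of ITC with 20 mg and dilution blanks. Binding is weak, so drop it if the heats resemble the blanks.
- Start 128-lipid POPC simulations now, aiming for 500 ns per ion with one consistent parameter set. Compare hydration and phosphate and carbonyl contacts, remembering that magnesium exchanges water too slowly for direct binding to converge. Prefer a charge-scaled set if one covers all three ions, since CHARMM36's default NBFIX corrections suppress direct calcium contacts with PC and could skew your explanation.
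- Keep weeks 6 to 8 for repeats and writing.

Check your stock concentrations by EDTA titration, since these salts absorb water and weighing errors could reverse a close ranking. Use low voltage at high salt to spare the electrodes.

I'd expect calcium at or near the top, reflecting its balance of charge density and easy dehydration. If a pair remains unresolved, report a tie with confidence limits.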